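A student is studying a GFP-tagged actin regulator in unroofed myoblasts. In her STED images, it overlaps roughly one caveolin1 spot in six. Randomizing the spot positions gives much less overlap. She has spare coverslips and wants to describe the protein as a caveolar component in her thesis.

**1. How could these images arise?**

The regulator might occupy a subset of caveolae. Alternatively, it might sit on the rims of clathrin-coated structures, which often border caveolae and blur into them at 40–60 nm resolution. Both arrangements can give overlap of around a fifth.

**2. Why does beating chance not decide the matter?**

Randomization breaks up the natural pairing of caveolae with clathrin, so either arrangement beats it. A uniform membrane marker does not concentrate at clathrin and is equally uninformative here.

**3. What should she do with the spare coverslips?**

She should stain the regulator, caveolin1, and clathrin together. For each caveola, she records whether above-background regulator signal lies within about 75 nm of its center, then compares caveolae near and far from clathrin. A boundary 100–150 nm from the clathrin edge is sensible but untested, so she should try several. A caveolar assignment needs signal that follows caveolae, persists in the distant group, and exceeds both chance and a parallel dynamin2 sample, which represents clathrin-associated overlap.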